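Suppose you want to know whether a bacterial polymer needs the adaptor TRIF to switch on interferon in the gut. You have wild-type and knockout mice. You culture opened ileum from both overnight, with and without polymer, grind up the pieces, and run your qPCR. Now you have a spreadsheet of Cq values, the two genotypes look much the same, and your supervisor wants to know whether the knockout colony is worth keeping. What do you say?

You say that you can't see a response disappear until you have captured it in the wild type. So where are the cells you meant to stimulate? Many are lying in the culture medium, because villi drop off overnight. They can account for all the induction you could have measured. Grind up only the leftover wall, and both genotypes may look silent whether TRIF matters or not.

Next time, make two tubes from every well. One gets the tissue. The other gets the medium and your cold rinses. Spin that second tube, say at 500 × g for five minutes at four degrees, and lyse the pellet right away. Those settings are a first guess, so put a trial pellet under the microscope.

Match your segments for Peyer's patches across treatments and genotypes, too. Villi from segments with a patch can respond more, so an uneven allocation could manufacture a genotype effect.

Now take target Cq minus reference Cq, then treated minus control, for each mouse. Compare those differences between genotypes, one fraction and segment type at a time. If wild-type villi respond and equally healthy knockout villi don't, you have evidence for TRIF.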